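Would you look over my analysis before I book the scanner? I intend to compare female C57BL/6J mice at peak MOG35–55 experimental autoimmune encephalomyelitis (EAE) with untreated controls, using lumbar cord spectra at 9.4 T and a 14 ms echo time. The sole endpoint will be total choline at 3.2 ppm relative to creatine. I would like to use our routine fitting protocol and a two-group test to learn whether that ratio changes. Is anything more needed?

Your routine protocol will do. Cord spectra need special handling when a conclusion rests on the 3.56 ppm peak, because abundant glycine overlaps myo-inositol there and a rise cannot simply be read as gliosis. Your only endpoint uses choline at 3.2 ppm and creatine near 3.0 ppm. Both are well clear of that overlap at 9.4 T, so the way the 3.56 ppm signal is divided does not decide your result.

1. Keep the voxel position, shimming and acquisition settings consistent, and interleave the two groups across scanning sessions.
2. Correct frequency and phase drift, then run your usual fit, taking the choline compounds together as total choline.
3. Apply your preset limits for linewidth and fit uncertainty without knowing the group, and record any exclusions.
4. Calculate one ratio per mouse and compare the groups, for example with Welch's t-test.

Go ahead and book the scanner, and report the difference in total choline relative to creatine with its confidence interval.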